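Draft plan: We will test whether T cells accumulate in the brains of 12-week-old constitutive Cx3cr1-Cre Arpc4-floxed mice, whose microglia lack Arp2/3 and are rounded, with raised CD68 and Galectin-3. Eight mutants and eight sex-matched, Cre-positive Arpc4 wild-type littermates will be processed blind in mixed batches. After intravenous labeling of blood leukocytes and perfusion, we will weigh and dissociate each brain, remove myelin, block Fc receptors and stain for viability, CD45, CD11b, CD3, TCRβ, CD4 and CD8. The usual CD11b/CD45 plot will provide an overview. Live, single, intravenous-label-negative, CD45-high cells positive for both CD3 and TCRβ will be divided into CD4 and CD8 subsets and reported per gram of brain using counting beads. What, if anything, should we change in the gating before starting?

The mutant microglia are clearly altered, so could they either enter the T cell count or change its denominator? Rounded shape and raised CD68 and Galectin-3 do not tell me where they will fall on a CD11b/CD45 plot. That has to be measured, but I can ask whether any shift would matter.

CD11b appears only in the overview, so a change in either direction leaves the count alone. If the microglia stay CD45-low, they miss the gate. If some crossed that boundary, they would still need both CD3 and TCRβ, which microglia do not express. Fc blocking and the viability and singlet gates limit false staining, and ordinary background controls cover autofluorescence. Excluding CD11b-positive cells could even cost you some activated T cells.

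The denominator is brain weight, with beads supplying absolute numbers, so it does not depend on recognizing microglia either. Intravenous labeling and perfusion deal with blood cells, while Cre-positive littermates and blind, mixed batches cover the driver and handling.

I would start with the gating unchanged, placing the CD3 and TCRβ boundaries with routine fluorescence-minus-one controls that include mutant brain. I am confident that it will give a fair comparison of T cell numbers.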